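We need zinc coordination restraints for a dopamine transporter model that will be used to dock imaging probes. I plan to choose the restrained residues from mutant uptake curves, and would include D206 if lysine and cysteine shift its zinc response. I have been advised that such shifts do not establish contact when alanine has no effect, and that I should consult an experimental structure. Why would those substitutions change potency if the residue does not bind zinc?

The mechanism is unsettled. Positively charged lysine may repel zinc from a distance, and cysteine may create a new thiol contact. The effect itself is clear: in cultured cells, both lower potency severalfold at human D206, which tolerates alanine and probably is no ligand. Restraining it risks a distorted docking model that still simulates stably.

Results differ across labs, so check the zinc-bound cryo-EM coordinates. Expect about 15 Å for D206, against 2–2.5 Å for a bond. Build from that structure, leave D206 free, and restrain zinc to D191, H193, H375 and E396.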